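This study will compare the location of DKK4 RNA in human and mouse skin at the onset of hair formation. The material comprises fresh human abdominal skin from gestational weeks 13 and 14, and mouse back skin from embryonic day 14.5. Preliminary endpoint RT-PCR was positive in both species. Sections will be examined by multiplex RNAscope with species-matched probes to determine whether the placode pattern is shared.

**Expected outcome.** We anticipate no DKK4 signal above background in native human skin. Neither mouse staining nor a PCR band predicts visible human expression. Because prior evidence is limited, every run will include controls that make a negative result interpretable.

**Allocation.** Each human specimen will be divided into three. One portion will be fixed immediately, and only this portion will represent native expression. The others will spend about 20 hours on filters at 37°C in DMEM with 5% fetal bovine serum, receiving either vehicle or 250 ng/mL WNT3A with 500 ng/mL RSPO2.

**Scoring.** Placodes will be outlined using EDAR before the DKK4 channel is viewed. Dots will then be counted in placodes, intervening epidermis and dermis. We expect strong signal in mouse, background in native human skin, weak signal with vehicle and a clear increase with stimulation. All four will be displayed together.

**Decisions.** Blank EDAR-positive placodes will be reported as below detection only if stimulated explants stain. Otherwise, interpretation will await troubleshooting. We will not infer lack of function or exclude brief expression at other stages.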